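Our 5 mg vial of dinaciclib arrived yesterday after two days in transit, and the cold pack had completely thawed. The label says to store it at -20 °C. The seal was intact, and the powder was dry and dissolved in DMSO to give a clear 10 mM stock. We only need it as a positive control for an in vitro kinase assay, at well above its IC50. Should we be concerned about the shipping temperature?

No, go ahead and use it. Dry small molecules like dinaciclib tolerate a few days at ambient temperature and are routinely shipped that way. The -20 °C instruction is for storage over months to years, and your intact seal, dry powder and clear stock give no reason for concern. At well above the IC50, even a small loss of potency wouldn't affect its use as a positive control.

Split the stock into small, tightly capped aliquots and keep them at -20 °C, or at -80 °C for longer storage. Let each one warm to room temperature before opening, because DMSO absorbs water, and make aqueous dilutions fresh on the day.

For its main targets, CDK1, CDK2, CDK5 and CDK9, 1 µM should give essentially complete inhibition. Match the DMSO in the uninhibited wells, ideally at 1% or less. Signal near the no-enzyme background in your first run is all the confirmation you need.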